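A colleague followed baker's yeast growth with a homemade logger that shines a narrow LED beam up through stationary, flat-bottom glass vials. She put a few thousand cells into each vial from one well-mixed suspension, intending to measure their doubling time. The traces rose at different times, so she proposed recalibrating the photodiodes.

Look at the vial bottoms first. Sparse yeast settle and form separate colonies, so a narrow beam reports their placement even when founder counts nearly match. Reproducible traces need a continuous lawn. In microplates, OD600 0.01 in 200 µL is a reasonable start, but these vials need their own check. Try several densities around and above that value, with at least four vials each at a fixed depth. Inspect them after a day, and use the lowest density that yields both an even lawn and overlapping traces.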